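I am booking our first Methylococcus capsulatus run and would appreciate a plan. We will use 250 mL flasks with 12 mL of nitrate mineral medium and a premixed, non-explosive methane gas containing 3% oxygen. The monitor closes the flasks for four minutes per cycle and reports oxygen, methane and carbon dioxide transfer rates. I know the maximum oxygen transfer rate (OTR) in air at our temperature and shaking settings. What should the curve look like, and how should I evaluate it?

Your feed contains only a seventh of the oxygen in air, so ordinary respiration will take a substantial share of the headspace supply. Oxygen will dip during closures and decline across cycles as demand increases. With the driving force shrinking, expect OTR to curve into its plateau over hours, without the corner you would see in air.

1. Sketch that broad shoulder first. Transfer is kLa × (C* − C), where kLa is the transfer coefficient, C is dissolved oxygen and C* is its saturation value. The ceiling, kLa × C*, is about 3/21 of your air maximum. Allow for a slightly lower plateau.

2. Calculate the fraction lost per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Use mol/L/h, litres, hours, kelvin and bar, with R = 0.08314. Inspect the raw signal for drift as well, because a small dip does not promise a sharp corner.

3. Obtain the growth rate from the slope of ln(OTR) against time, using only the linear region. This choice matters most. Shoulder points pull the slope down, and the plateau arrives hours after unrestricted growth ends.

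4. Add fills of 6 and 24 mL. If transfer is limiting, the fullest flask should slow first and settle lowest. Methane limitation is unlikely if methane uptake remains well below its own transfer capacity.

5. Follow the molar ratios. As oxygen becomes limiting, oxygen used per methane may rise from roughly 1.5 towards 2, and carbon dioxide formed per methane from about a half to nearly one.

6. Include a flask with more nitrate and see whether the bend shifts. Nitrate exhaustion can mimic both the slowing and the ratio changes.

These expectations come from one organism and one mixture, so let your own curves set the timings. Depletion probably contributes to the shoulder, but this is unproven and oxygen affinity may also be involved.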